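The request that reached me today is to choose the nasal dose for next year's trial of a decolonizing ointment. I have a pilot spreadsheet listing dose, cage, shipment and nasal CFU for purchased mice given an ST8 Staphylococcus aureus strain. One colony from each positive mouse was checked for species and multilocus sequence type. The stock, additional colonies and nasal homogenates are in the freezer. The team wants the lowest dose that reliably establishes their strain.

Most people would plot the fraction of culture-positive mice against dose and take the lowest dose on the plateau. That assumes every positive mouse carries our strain. Purchased mice can already have S. aureus, including ST8, and seven conserved genes will not distinguish it from ours. Residents may also exclude the newcomer. A dose that never took could then look perfect, and I would recommend it for the entire trial. The evidence is incidental, from one facility, with exclusion inferred, so I need our freezer to tell me whether it applies here.

First, I will ask whether each shipment was cultured on arrival and whether sham cages stayed negative. A clean shipment says nothing about the next.

Second, and most important, I will have the spa repeat region sequenced from the stock, any baseline isolates, and random colonies from each positive mouse. Picking n colonies misses a strain at frequency f with probability (1 − f)^n, so 14 will find a 20% minority about 95% of the time.

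Third, I will treat different spa types as other strains. If baseline cultures are missing, or residents share our type, matches will need whole-genome comparison or a validated strain-specific marker.

Fourth, I will rescore each mouse for confirmed inoculum and estimate its burden as total CFU times the matching fraction. Mismatches that cluster by cage or shipment will suggest prior carriage.

Fifth, I will analyze carrier cages separately and choose the dose from confirmed colonization in the rest. Failure in a carrier does not show that the dose would fail in a clean mouse.

Finally, if too few cages remain, I will ask to repeat the pilot. Both the repeat and the trial will need nasal and fecal screening of every shipment, saved isolates, and separately caged shams. Until the typing is back, I can report only ST8 carriage of unconfirmed origin, and I cannot recommend a dose.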